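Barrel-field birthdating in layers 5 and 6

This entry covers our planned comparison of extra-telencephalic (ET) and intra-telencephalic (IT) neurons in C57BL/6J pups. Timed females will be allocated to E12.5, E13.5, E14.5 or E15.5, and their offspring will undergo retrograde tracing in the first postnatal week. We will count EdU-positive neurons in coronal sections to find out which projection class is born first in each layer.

1. Give each female one intraperitoneal EdU pulse (50 mg/kg), so that each litter represents one date.
2. At P5, fill the left callosum with 0.5% fluorescent cholera toxin B, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Deliver 460 nl per site across depths of 1.05–1.35 mm, at up to 9.2 nl per second. This identifies IT cells directly and is workable, though not proven more accurate than exclusion.
3. Inject 27.6 nl of another color into the right peduncle to identify ET cells.
4. Examine the right cortex at P10. Reject weak fills, which undercount IT cells. Most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6 should carry callosal label.
5. Never score a cell as IT for lacking peduncle label. Both injections miss essentially all E12.5-born neurons, and giving them a class by default could distort birth order.
6. For each tracer and layer, divide traced EdU-positive cells per section at each date by the sum across dates, making the curves comparable. Read the order from these curves and record everything untraced as unclassified.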